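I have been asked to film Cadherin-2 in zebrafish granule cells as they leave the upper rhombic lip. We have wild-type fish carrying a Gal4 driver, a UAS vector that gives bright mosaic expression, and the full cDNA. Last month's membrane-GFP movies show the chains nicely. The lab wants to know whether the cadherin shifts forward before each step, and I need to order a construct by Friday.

Whatever I express will add to the native protein, and extra full-length cadherin can halt migration. Could I just remove adhesion? No, because keeping the tail makes it resemble a dominant negative, probably competing for catenins. Both connections must go. I'll delete extracellular repeats EC2–EC4 and replace the tail with mCherry, keeping the signal peptide, prodomain, EC1, EC5, transmembrane segment and adjacent charged residues. That should follow native cadherin by pairing sideways. Before trusting it, I'll check that my brightest cells migrate normally and that it colocalizes and co-immunoprecipitates with tagged full-length cadherin.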